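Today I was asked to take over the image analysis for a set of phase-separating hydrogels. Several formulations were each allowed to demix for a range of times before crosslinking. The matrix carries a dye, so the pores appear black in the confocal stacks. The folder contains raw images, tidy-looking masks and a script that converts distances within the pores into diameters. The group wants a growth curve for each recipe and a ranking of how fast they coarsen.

What does the script actually measure? It finds the nearest matrix voxel, which needn't belong to a wall. If a growing pore has swallowed a matrix droplet, the distance stops there. With a droplet of diameter d centred in a pore of diameter D, I'd get (D − d)/2 for the largest sphere that fits. That could happen in one recipe alone and wreck the ranking. Adjusting thresholds won't help, since the droplet really is matrix.

So I'll page through every condition, paying most attention to late times. Where I see inclusions, I'll confirm by 3D connectivity that pore space entirely surrounds them, because a strut also looks isolated in one plane. I'll relabel those islands as pore in copied masks, note their volume fraction, and save the originals for phase fractions.

Then I'll plot both sets of curves. Any lag that vanishes was caused by inclusions. I have little beyond geometry to support the relabelling, so I'll also measure across pores by hand, including clean ones to reveal any offset between methods.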